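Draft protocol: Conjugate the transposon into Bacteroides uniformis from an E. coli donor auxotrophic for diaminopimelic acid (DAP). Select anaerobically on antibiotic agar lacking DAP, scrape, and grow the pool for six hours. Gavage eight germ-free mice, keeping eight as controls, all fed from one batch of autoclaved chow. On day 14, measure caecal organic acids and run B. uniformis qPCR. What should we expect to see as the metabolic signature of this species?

Comments: Diet is the obvious confounder for organic acids, but a shared batch of chow takes care of it. Less secure is the reliance on one nutritional block to remove a living tool, followed by harvesting everything on the plate. Bulk harvests collect even cells that formed no visible colony, and with few competitors those cells can become abundant.

Here the tool is the donor, which usually resists the antibiotic because it carries the transposon. It can persist without added DAP, perhaps on traces left from the mating, and E. coli that can grow in germ-free mice commonly reaches 10⁹ cells per gram. Expect positive qPCR and altered acids whether the mice hold one species or two. Formate, lactate, acetate or succinate could thus enter your signature through E. coli, with an error whose size and direction cannot be predicted.

Because B. uniformis qPCR cannot reveal a surviving donor, add these steps before naming the source of any change.

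1. Plate the six-hour culture aerobically with and without DAP. Growth only with DAP suggests donor, while growth without it suggests an escapee or another contaminant.
2. If donor appears, add an independent counterselection that B. uniformis tolerates, then recheck purity and insertion diversity.
3. Even with clean plates, profile caecal DNA by shotgun sequencing, including germ-free samples, extraction blanks and a donor-spiked control.
4. Confirm positives by culture and donor-specific markers, and describe those mice as having a mixed exposure, giving both loads.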